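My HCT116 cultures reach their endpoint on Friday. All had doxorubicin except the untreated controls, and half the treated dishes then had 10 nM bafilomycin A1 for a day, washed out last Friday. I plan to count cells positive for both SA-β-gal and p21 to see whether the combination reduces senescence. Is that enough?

Drop the SA-β-gal requirement. Bafilomycin can nearly eliminate that stain a week after washout while cells still look senescent, so your rule could falsely show their disappearance. Instead, count enlarged, p21-positive cells that stay negative after 24 hours of EdU, setting thresholds from untreated cells. Alongside this, use propidium iodide to measure single cells with more than 4C DNA. Report both scores as fractions and as cells per dish. The supporting evidence is limited, so stain for SA-β-gal separately and check that it agrees with your score after doxorubicin alone.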